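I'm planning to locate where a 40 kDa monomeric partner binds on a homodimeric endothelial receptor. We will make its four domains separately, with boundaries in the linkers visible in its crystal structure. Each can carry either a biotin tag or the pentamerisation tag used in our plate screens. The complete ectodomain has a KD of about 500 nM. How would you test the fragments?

People usually fear cutting through a fold, but your structure-based boundaries answer that. Even clean cuts, however, can separate a region from the contacts that hold two chains together. A protein in that condition may keep its binding surface and still go unseen by some methods. If you used your plate screen as a filter, you could therefore throw out the correct domain along with the other three.

Specifically, an isolated domain can give nothing as bait or as pentameric prey, yet show nearly the parent's affinity by surface plasmon resonance (SPR). Restored pairing on the sensor is one untested explanation, and it is unclear how many receptors behave this way.

I would give all four an SPR measurement before considering larger or dimerised constructs. Capture about 150 response units of biotinylated tag, and molar equivalents of the domains and ectodomain. Run freshly gel-filtered partner from 50 nM to 5 µM at about 20 µl/min. Fit reference-subtracted plateaus against concentration C using R = Rmax × C / (KD + C), and accept a specific, saturating domain near 500 nM even if a plate disagrees.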